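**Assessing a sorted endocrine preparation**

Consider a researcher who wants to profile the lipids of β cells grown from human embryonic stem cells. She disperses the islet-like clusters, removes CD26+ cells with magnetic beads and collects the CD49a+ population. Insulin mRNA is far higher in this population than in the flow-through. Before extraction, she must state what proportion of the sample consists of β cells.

Abundant insulin mRNA demonstrates enrichment but cannot establish purity. This separation may also collect δ cells, which counterstains such as glucagon or SLC18A1 leave unidentified. The appropriate antibody pair is therefore insulin and somatostatin.

Stain sparsely plated cells, include DAPI and score several hundred. Relative to all nuclei, insulin-only cells estimate β purity, while somatostatin-only cells measure δ carryover. Cells with both hormones are counted separately. When carryover is considerable, the lipid profile belongs to a mixture. Because laboratories report conflicting outcomes, make this measurement on your own preparations.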